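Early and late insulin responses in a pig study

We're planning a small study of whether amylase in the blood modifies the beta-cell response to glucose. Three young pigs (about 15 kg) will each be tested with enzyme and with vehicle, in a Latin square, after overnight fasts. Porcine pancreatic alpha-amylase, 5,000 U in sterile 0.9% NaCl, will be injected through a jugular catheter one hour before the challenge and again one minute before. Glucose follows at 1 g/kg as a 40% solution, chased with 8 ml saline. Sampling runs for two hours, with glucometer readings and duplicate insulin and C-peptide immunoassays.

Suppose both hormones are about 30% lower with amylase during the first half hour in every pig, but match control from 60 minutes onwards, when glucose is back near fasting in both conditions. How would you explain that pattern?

The size and duration of the stimulus come first. Each pig receives 15 g of glucose, about 83 mmol, into roughly 3 to 4 litres of extracellular fluid. That raises glucose by roughly 20 to 25 mM before disposal, a strong stimulus that has disappeared by 60 minutes. The earliest samples could exceed the glucometer's range, but that would not affect the hormone measurements.

One possibility is that amylase increases insulin clearance. However, C-peptide is released in equimolar amounts and largely escapes hepatic extraction, so a matching fall in both points to reduced secretion. Dilution cannot explain it either: about 46 ml of glucose and flush is small beside roughly a litre of blood, and both this volume and the osmotic water shift are shared with the vehicle condition.

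The late convergence might suggest that the enzyme has worn off. Yet circulating amylase probably persists for hours, while insulin turns over in minutes and C-peptide in roughly tens of minutes at most. The glucose stimulus therefore probably runs out before the enzyme does. Once secretion returns towards basal and the early hormone excess clears, the curves would meet even if the capacity to respond to glucose remained inhibited. Similar glucose at 60 minutes is also compatible with less insulin, because much of a large bolus leaves through insulin-independent uptake and urine, and a modest delay could be over by then.

The likeliest explanation is that the amylase treatment reduces early glucose-stimulated secretion by about 30%, with the curves converging because the stimulus has ended. The late samples show neither recovery from inhibition nor a selective effect on first-phase release. Comparing C-peptide against glucose over the first 30 minutes would check that output is lower for the same stimulus, while a second bolus or a hyperglycaemic clamp would establish how long the effect lasts.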